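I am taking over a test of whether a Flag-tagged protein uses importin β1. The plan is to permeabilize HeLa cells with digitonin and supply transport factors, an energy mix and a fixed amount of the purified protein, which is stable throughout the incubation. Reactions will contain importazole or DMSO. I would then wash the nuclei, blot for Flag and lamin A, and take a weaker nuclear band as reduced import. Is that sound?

The key step is to give every reaction the same amount of cargo, so I will dispense it from one master mix. Equal input is what lets me compare nuclear bands directly.

I would distrust that comparison if living cells were making the protein from a transfected plasmid. In human cells, three hours of importazole can then weaken the cytosolic band along with the nuclear one. Its cause is unsettled and not every lab sees it, so I would check whole lysates, include a non-nuclear protein with the same tag, and compare proportional losses. But my cargo comes from a tube in a fixed amount, and it is stable. The drug cannot change how much there is, so I can follow the ordinary procedure.

First, I will permeabilize equal numbers of cells and wash out their cytosol. I will confirm that the nuclei exclude a large fluorescent dextran, since damaged envelopes would let cargo leak in.

Second, I will split the master mix and add importazole or DMSO, keeping the solvent concentration equal. A separate reaction without transport factors or energy will show how much cargo simply sticks to the cells.

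Third, I will incubate the reactions at the same temperature for the same time, stopping while uptake in the vehicle sample is still increasing. All samples will get identical cold washes.

Fourth, I will blot the nuclei within the linear range of detection, divide Flag by lamin A, and subtract the background from sticking. I will express the drug value as a share of the DMSO value.

Finally, I will repeat this for a total of three independent cell preparations. The plan is sound, so I will go ahead and read a reproducible drop in nuclear signal as reduced import.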